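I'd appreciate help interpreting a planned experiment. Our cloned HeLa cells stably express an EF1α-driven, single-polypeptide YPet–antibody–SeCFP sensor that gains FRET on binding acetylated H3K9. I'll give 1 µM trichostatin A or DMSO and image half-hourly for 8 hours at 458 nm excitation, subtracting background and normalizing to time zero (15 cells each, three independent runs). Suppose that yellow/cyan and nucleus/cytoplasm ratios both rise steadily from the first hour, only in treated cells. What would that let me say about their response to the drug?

Trichostatin A enters a HeLa cell and inhibits its deacetylases within minutes. Acetyltransferases keep working, so acetylated H3K9 accumulates over the following hours. A sensor molecule in the nucleus then meets more binding sites, spends longer in its high-FRET state and is less free to leave. As sensor redistributes from the cytoplasm, both ratios should rise, with timing much like you describe.

The cell also changes its transcription, and it might make more sensor. However, both fluorophores sit on one polypeptide, so abundance largely cancels in the yellow/cyan ratio. Unequal maturation of new protein could shift it slightly, but a large new pool is unlikely within the first hour from an already active EF1α promoter. Extra unbound sensor would also tend to dilute nuclear enrichment.

Meanwhile, the cell sits on the stage and receives 17 rounds of blue light. Bleaching or environmental drift could change the colour ratio, particularly because YPet is sensitive to pH, but DMSO cells experience the same conditions and stay flat. A drug-specific pH change would have to be sustained, and would not readily explain the nuclear accumulation as well.

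By the end, the cell may be changing shape and heading towards arrest or apoptosis, which can distort compartment measurements. Substantial death usually comes later than eight hours, though, and would not explain a smooth rise beginning in the first hour. Cells that divide or round up can be recognized in the images.

You could reasonably conclude that trichostatin A progressively increases H3K9 acetylation in these living cells, detectably from about one hour and continuing through eight, as expected from deacetylase inhibition. The two ratios support each other, although both reflect the same binding event. They describe a relative, nucleus-wide increase, so their size should not be quoted as a fold change in acetylation or assigned to particular genes.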